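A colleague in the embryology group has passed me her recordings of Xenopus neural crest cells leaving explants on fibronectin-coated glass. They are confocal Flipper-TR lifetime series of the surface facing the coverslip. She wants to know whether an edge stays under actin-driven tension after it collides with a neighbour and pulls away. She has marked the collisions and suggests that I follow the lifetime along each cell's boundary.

I expect that boundary to read high even during withdrawal. It includes unattached membrane, which runs some 0.25 ns above glass-adhered membrane and leaves a 1–2 µm rim unrelated to actin.

So I will ask whether the roughly linear, 10 µm decay behind that rim gives way to a plateau. I need shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, whose profile I will subtract. They will also show whether the rim width holds in frog cells. Until then, my fits start 2 µm in.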